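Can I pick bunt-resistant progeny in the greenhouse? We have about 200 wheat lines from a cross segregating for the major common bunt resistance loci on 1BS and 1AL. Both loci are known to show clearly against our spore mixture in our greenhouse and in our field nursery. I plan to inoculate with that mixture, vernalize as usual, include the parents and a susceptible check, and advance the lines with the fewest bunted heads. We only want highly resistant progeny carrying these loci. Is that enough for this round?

**Best answer:** Yes. Indoor bunt screens cause trouble when they are used to reject genes whose field behavior has not been compared, since some genes miss the 10% cutoff after long cold and greenhouse growth yet pass outdoors. A moderate field locus can also escape notice indoors.

You, however, are selecting two major loci already known to show in both settings against your own inoculum, so another paired test is unnecessary. Confirm that the susceptible check is heavily bunted, score the progeny in the greenhouse and advance the cleanest lines.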